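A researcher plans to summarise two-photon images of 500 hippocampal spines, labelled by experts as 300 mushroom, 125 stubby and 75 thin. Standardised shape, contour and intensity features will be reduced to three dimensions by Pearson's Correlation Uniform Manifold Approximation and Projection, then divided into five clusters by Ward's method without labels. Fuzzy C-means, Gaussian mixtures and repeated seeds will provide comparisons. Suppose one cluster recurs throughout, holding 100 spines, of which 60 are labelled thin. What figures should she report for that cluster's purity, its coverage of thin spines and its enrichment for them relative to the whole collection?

The three figures use different denominators. Purity compares the cluster's 60 thin spines with its 100 members, coverage compares them with all 75 thin spines, and enrichment compares the cluster's thin fraction with the collection's, which is 75 of 500, or 15%.

You might wonder whether the unequal class sizes produced the grouping. Abundance can influence the embedding and where Ward's method draws boundaries, for instance by splitting the plentiful mushroom spines across several clusters. But the algorithm never sees the labels, and a group of 100 unrelated to spine type would contain about 15 thin spines. Finding 60, in a cluster that recurs across methods and seeds, is far beyond what prevalence alone would give. The imbalance also leaves the arithmetic intact, and enrichment explicitly allows for the baseline frequency.

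She should report a purity of 60% (60/100), coverage of 80% (60/75) and fourfold enrichment (60% against 15%). That describes a reproducible cluster that captures most of the thin spines, while 40% of its members carry other labels.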